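The stain called anti-HRP lights up the membrane of a fruit fly's nerves, whether their synapses are healthy or not. I read today that in ageing, flight-impaired mutants the branches can even lengthen as synaptic proteins disappear. Anyone screening for shrinkage would pass those nerves as healthy.

I also read about *Bacillus* spores that retain a plasmid's resistance marker but often lack its fluorescent label. The cause is unsettled, though labelling clearly takes more steps than keeping the plasmid. In each case, something's presence is being taken as proof that it works.

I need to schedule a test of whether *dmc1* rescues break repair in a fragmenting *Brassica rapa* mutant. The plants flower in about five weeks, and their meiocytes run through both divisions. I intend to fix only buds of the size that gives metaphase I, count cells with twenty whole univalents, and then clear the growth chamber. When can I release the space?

That date depends on whether seeing a structure tells me that it will hold up. A structure can be present and well shaped while unable to do its next job, so counting structures inflates success. My univalents match the outlined nerve and the retained plasmid, and their next job is to separate into unbroken chromatids. I might announce rescue and discard the plants that could correct me.

Arabidopsis gives me specific grounds for suspicion. Its univalents can look whole despite breaks that appear when sisters part, probably because cohesion masks them. So I'll also fix older buds, from several plants of wild type, each single mutant and the double, until I have around 50 cells per genotype at anaphase II to early telophase II. Restored repair will require proof that breaks form and late fragmentation near the *dmc1* level. I'll pollinate the remaining flowers alike and keep the chamber until I can compare seeds per pod with *dmc1*.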